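Soil given sugar can release less carbon dioxide from its own organic matter while producing more ammonium. Possibly the microbes burn the sugar but keep dismantling the old material for nitrogen. The gas alone would suggest that decay had slowed.

Likewise, destroying the gene-activating helpers CBP and p300 can raise a cell's output of an introduced protein. The surplus may conceal weaker binding of that protein to chromosomes. Each intervention can shift the relation between a reading and the process behind it.

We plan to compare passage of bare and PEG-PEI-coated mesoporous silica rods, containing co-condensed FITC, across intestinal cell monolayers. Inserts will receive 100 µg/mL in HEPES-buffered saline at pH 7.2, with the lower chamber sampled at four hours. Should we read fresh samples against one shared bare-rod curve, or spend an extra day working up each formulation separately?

Our experimental variable touches the label, and so can move the signal without moving any particles. Coating corresponds to the sugar or helper removal, and fluorescence to the gas or binding signal, although no metabolism is needed here. A shared curve would understate coated-rod passage and make the polymer look obstructive.

Take the extra day. Despite making the surface positive, which suggests brightening, PEG-PEI can dim these materials about 5- to 20-fold, possibly by acidifying the dye's surroundings.

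1. Read both stocks at equal silica concentration and one gain, and record their blank-corrected ratio.
2. Dilute each dosing suspension in sample medium to make its own standards.
3. Rock samples and standards overnight in 1 M NaOH.
4. Read at 490/520 nm, subtract the blank and divide by the matching slope. Treat very small signals as possible leaked dye.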